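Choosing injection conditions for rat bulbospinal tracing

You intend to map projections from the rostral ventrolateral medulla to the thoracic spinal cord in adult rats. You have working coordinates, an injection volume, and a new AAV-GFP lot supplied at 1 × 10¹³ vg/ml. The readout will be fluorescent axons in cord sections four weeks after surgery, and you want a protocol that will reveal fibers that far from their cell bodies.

Possible problem: The obvious choice is to inject neat stock and accept the dose once the rats recover from surgery. In mice, however, hands-on experience is that AAV in this region can produce sudden toxicity of unknown cause after two to three weeks. That falls after routine postoperative care and before tissue collection, and it is reason enough to check your preparation in rats.

Check: Take a few rats through the entire survival period before committing the others. Try a tenfold dilution first, although its safety advantage is unproven. Distance alone need not demand neat stock, as a diluted AAV tracer can still reveal long axons when the tissue is immunostained.

1. Confirm the lot's true titer, which can be above its rating. Dilute it one in ten, to about 1 × 10¹² vg/ml.
2. Inject at your rat coordinates and volume, pausing five minutes before withdrawing from each site.
3. Calculate vector genomes as titer (vg/ml) × total volume (nl) × 10⁻⁶. For example, 200 nl at 1 × 10¹² vg/ml contains 2 × 10⁸ vg.
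4. Score body weight, respiration and activity daily for all four weeks, with humane endpoints set beforehand.
5. Collect the medulla and thoracic cord. Immunostain both for GFP, and add a neuronal marker to look for cell loss at the injection site.

Action: When rats become unwell late, or the injection site has lost neurons, try less virus, a different lot or a different promoter. When rats remain well but the cord is blank, verify that the injection hit its target and that the stain works before increasing the dose. When rats remain well and axons are visible, adopt that lot and dilution for the mapping series, and keep scoring every animal daily until it is perfused.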